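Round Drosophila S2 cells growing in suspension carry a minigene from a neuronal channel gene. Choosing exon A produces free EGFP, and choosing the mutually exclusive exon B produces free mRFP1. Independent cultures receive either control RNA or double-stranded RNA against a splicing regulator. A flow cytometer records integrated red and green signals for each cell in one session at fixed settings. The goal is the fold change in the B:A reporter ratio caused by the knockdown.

The first question is what part of the cell each measurement samples. In neurons imaged region by region, terminals can favor the dominant exon more than somata do. Such work calls for matched compartments and a color swap to tell exon-linked shifts from color effects. These cells have no axons, and the cytometer integrates over each whole cell. There is no choice of compartment to confound the groups, so ordinary normalization to the control is appropriate.

To derive it, let a cell contain NA molecules of the A reporter and NB molecules of the B reporter. After correction for background and spillover, its signals are:

green = g × NA

red = r × NB

Here g and r are the signals per molecule. Dividing gives:

R = red/green = (r/g) × (NB/NA)

Overall expression level drops out because it scales both molecule counts together. The factor r/g remains unknown, but the groups share a cell line, construct and instrument settings, so it is treated as common to both. It then cancels:

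R(knockdown)/R(control) = (NB/NA in knockdown)/(NB/NA in control)

This is exactly the requested fold change, and a single construct supplies it.

1. Gate on live single cells, using the same criteria for all samples.
2. Estimate autofluorescence from cells without the reporter, and correct spillover with single-color controls.
3. Check that both signals in expressing cells lie within the measurable, linear range.
4. Calculate log2(R) per cell and take the median for each culture.
5. Subtract the mean of the control medians from the mean of the knockdown medians, calling the result d.
6. Report 2^d with a confidence interval, treating cultures as replicates.

The result is a relative change in accumulated reporter. The percentage of native transcripts containing B is a separate quantity, which would be measured from endogenous RNA.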